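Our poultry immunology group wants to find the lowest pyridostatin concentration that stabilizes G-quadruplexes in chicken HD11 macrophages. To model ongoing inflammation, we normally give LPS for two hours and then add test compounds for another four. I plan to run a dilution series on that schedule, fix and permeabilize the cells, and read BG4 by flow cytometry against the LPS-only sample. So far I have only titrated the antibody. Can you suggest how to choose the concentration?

A BG4 histogram arises from antibody binding to the quadruplexes present at fixation, so it reflects everything the cells experienced and may miss earlier ligand engagement. In mouse macrophages, prior or concurrent LPS can prevent pyridostatin from raising that signal, in flow cytometry as well as microscopy. Concurrent treatment nevertheless suppresses cytokines. Your series could therefore look flat at active concentrations and push you toward a toxic dose.

Run the dilution series for four hours in unstimulated HD11 cells, with matched vehicle. Gate on intact single cells and divide mean BG4 fluorescence at each concentration by the vehicle mean. Do this in three independent cultures, then choose the lowest concentration whose ratio is reproducibly above one.

Check survival at that concentration on your full LPS schedule, because activation can lower tolerance to the drug.

It is uncertain whether chicken cells share the mouse behavior, so pilot vehicle, drug, LPS and the combination. If you need raised signal in activated cells, try four hours of drug or vehicle before LPS, and measure the inflammatory response on that schedule too.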